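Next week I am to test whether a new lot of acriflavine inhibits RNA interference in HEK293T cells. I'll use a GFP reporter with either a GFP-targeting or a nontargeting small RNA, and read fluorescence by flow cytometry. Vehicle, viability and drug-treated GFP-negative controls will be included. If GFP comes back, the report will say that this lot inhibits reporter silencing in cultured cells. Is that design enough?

I know of one place where this reporter gets overread. Acriflavine inhibits silencing and slows Lewis lung tumors as Ago2 deletion does, yet it lowers their leukocytes while deletion raises them, and it works without the adaptive immunity that deletion needs. That picture varies between labs, so anyone substituting drug for knockout in mice should check infiltration and growth in Rag2-deficient hosts for themselves.

My claim stops at silencing in a dish. There is no host immune system in these wells, and nothing about the drug's behavior in a tumor would change the answer. Pathway inhibition is exactly what the reporter measures.

I'll treat targeting and nontargeting wells with vehicle or a range of drug concentrations, gate on live cells and subtract the matching GFP-negative background, since acriflavine itself fluoresces. At each concentration, I'll divide the targeting signal by the nontargeting signal. If that ratio rises above the vehicle value across independent repeats while the cells stay healthy, I'll report that the lot inhibits RNA interference in this assay.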